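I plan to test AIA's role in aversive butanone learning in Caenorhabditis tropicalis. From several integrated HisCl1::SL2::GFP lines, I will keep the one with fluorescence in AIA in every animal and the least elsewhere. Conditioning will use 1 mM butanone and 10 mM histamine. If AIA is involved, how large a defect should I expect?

Mosaic expression is the usual fear, but your integrated line labels AIA in every animal. I would think instead about interrupting just one path to an outcome that may have several. The others can preserve it, making the interrupted path look irrelevant. Delete the recognition domain from certain plant immune receptors, and a pathogen protein still comes down with them, held through the rest of the receptor.

The rest of your circuit could similarly preserve learning, so you might see no defect even if AIA participates. I can't give a size for your species. In C. elegans, however, restricted AIA lines can give false negatives, probably through compensation, while a broader gcy-28d line nearly eliminates learning.

Keep your less specific lines and test them alongside. In one with a histamine-dependent learning defect, knock down HisCl1 using sense and antisense RNA from a second promoter that overlaps in AIA. Target GFP the same way to check for spread. If AIA contributes to that defect, sparing it should bring learning back.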